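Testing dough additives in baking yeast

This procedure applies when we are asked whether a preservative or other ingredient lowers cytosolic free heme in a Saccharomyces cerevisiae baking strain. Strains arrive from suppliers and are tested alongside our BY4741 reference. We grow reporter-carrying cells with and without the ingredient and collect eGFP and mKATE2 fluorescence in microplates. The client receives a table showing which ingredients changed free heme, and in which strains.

1. **Determine each strain's HAP1 genotype before choosing a plasmid.** The customary 20-50% occupancy of HS1-M7A belongs to S288C derivatives such as our reference, whose HAP1 is partly disabled by a transposon. Strains with functional Hap1 have much less free heme.

2. **Plan on HS1 for depletion tests when Hap1 is functional.** In W303, which has working Hap1, HS1 is around 70% occupied and M7A is usually nearly empty. Using M7A throughout could make an active ingredient look inert. Reserve it for substantial increases in these strains, and for moderate changes either way in BY4741, where HS1 is saturated.

3. **Calibrate every strain and sensor.** Measure R, the eGFP/mKATE2 ratio, in heme-depleted cells for R_empty and in permeabilized, hemin-saturated cells for R_full. Calculate occupancy as (R − R_empty)/(R_full − R_empty). A raw ratio cannot show how close a sensor is to its floor.

4. **Pilot both sensors in untreated cells in the test medium.** Keep the one whose available range most clearly exceeds replicate scatter, then run the ingredients. The W303 figures are tentative, the preference for HS1 is inferred from them, and baking strains may differ. M7A occasionally starts near 40% despite functional Hap1.

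5. **Do not label a strain deficient because M7A reads a few percent.** Confirm that HS1 is substantially loaded, and assay total heme separately. Hap1-defective cells have about a quarter less total heme even though their free pool is larger.

6. **Check catalase activity when readings are unexpectedly high.** Peroxide mobilizes heme, so weak catalase or an ingredient that generates peroxide can raise occupancy considerably.

7. **Compare time courses only between matching HAP1 genotypes.** Losing Hap1 slows delivery of new heme to the cytosol and nucleus, which could be mistaken for an ingredient effect.

8. **Report occupancy, sensor and genotype.** Concentrations depend on assumptions about affinity and heme oxidation state.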